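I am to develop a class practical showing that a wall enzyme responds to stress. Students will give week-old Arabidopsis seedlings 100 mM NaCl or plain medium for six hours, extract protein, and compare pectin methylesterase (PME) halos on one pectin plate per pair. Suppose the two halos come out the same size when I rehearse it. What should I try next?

Before lengthening the treatment, I should ask where it is when the measurement happens. It is something dissolved around the enzyme, and the students move the enzyme into new surroundings. Any regulation that needs continued contact ends there, so equal stocks of enzyme perform equally.

Both wells share the gel's ions, so the class could wrongly decide that PME ignores salt. Salt probably stimulates existing PME without adding more, and even a full day's treatment leaves extracts looking alike.

I'll therefore extract with 500 mM KCl, keeping NaCl out of the buffer, and split each extract between gels with and without 100 mM added NaCl. Wells get 5 µg protein in equal volumes, with boiled controls on both gels. The salted gel should give larger halos. To connect that to living seedlings, I'll add a wall dot blot with 2F4, an antibody to de-esterified pectin.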